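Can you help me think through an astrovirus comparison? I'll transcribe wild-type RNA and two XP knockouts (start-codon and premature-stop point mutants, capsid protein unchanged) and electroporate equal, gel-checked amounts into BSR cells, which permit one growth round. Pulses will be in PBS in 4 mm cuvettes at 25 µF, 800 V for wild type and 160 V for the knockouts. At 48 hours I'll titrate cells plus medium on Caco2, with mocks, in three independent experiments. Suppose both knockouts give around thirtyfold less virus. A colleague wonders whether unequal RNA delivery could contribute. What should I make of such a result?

Equal, intact RNA in the cuvettes ensures equal input only if the pulses deliver it equally. A few point changes should not affect uptake, so delivery would ordinarily cancel between constructs. Here, however, voltage changes along with genotype. Across 4 mm, 800 V gives 2,000 V/cm and 160 V gives 400 V/cm, with 25-fold less stored energy.

That difference matters because pore formation has a threshold. For a cell of roughly 7 µm radius, the peak induced membrane potential is about 2 V with the stronger pulse and 0.4 V with the weaker. The first comfortably permeabilises cells, whereas the second is marginal. With 25 µF in PBS, both pulses last only around a millisecond or less, so the weaker lacks the long duration that makes low-voltage protocols work. Greater killing at 800 V would offset some of the gap, but is unlikely to cancel it.

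Since BSR cells allow only one round, yield scales roughly with the number of cells successfully transfected, and spread cannot make up a shortfall. Delivery to 60% of cells versus 2%, for illustration, would explain the entire thirtyfold difference, and a gap that large or larger is plausible. Agreement between the two knockouts offers no reassurance because both received the weak pulse. Repeats would reproduce the bias, and mocks would not reveal it.

The colleague's concern is therefore well founded. The reduction could not be attributed to XP, and poor delivery is likely to explain much or all of it, although a real defect could lie underneath. All three RNAs should be electroporated at 800 V, using one cell batch per experiment, with delivery checked by a co-electroporated reporter RNA or the fraction of antigen-positive cells. If both knockouts still yield much less virus at matched delivery, that would support a role for XP in producing infectious virus.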